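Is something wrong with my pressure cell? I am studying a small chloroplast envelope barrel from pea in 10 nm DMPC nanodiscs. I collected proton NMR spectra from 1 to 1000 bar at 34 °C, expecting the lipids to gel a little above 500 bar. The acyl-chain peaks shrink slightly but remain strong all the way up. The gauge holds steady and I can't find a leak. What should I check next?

Your cell is probably fine. You have calculated the transition for protein-free lipid, and a single small barrel can postpone it by 600–650 bar, much like 10 °C of extra warmth. Your disc holds roughly four rings of lipid, and simulations suggest that the two closest to the protein stay disordered even once the others gel.

Try midpoint ≈ 60 bar/°C × (T − 25 °C) + 600 bar. That puts yours near 1150 bar, past the end of your run. Drop to 25 °C, where you should start fluid and cross near 600 bar.

Run your sample and some empty discs in 100 bar steps, allowing 15 minutes at each, and look for a sigmoidal fall in acyl intensity. The gap between the inflections is your real offset. Measure it, because the starting figure comes from just one system and could be wrong for yours in size or direction. A true inflection moves to higher pressure with slight warming and disappears with a low-melting unsaturated lipid. Use the protein-containing curve to label your phases.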